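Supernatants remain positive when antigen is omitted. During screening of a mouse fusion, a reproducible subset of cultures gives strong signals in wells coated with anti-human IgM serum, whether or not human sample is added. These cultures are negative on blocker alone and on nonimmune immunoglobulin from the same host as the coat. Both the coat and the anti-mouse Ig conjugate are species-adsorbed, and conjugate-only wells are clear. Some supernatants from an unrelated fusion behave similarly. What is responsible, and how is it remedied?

The likeliest cause is that the anti-human IgM coat is capturing mouse IgM from the supernatants, which the anti-mouse Ig conjugate then detects. Human and mouse mu chains share epitopes, so a culture secreting enough IgM can score positive whatever its specificity. This explains the unrelated fusion, while the negative blocker and nonimmune immunoglobulin wells argue against stickiness or antibodies to the host's immunoglobulin. Species adsorption does not exclude it, because the adsorbent may have been mouse IgG, or serum containing too little IgM.

To confirm it, isotype several offending supernatants and run an irrelevant mouse IgM and IgG at about 0.1 to 10 µg/mL on the coat without human sample. A dose-dependent signal from the IgM alone essentially settles it. If both react, the coat has broader anti-mouse activity and needs replacing or further adsorption. If neither does, the cultures may recognize something peculiar to that antiserum, such as another serum protein, and an affinity-purified coat from another source is the next step.

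If IgG monoclonals are the goal, the simplest remedy is a detector that ignores IgM, such as an Fc gamma-specific anti-mouse conjugate that covers all subclasses and is adsorbed against human and the coat species. An anti-IgG (H+L) reagent will not do, since it detects IgM through its light chains. Protein G-HRP also ignores IgM, but needs an F(ab')2 capture antibody because it would bind an intact IgG coat. It can miss weak IgG hits, so run it alongside the anti-mouse Ig assay and isotype any cultures positive only with anti-mouse Ig.

If IgM clones are also wanted, choose a capture antibody that tests negative against mouse IgM, or pass the present one over immobilized mouse IgM and check that it still captures human IgM well. Alternatively, omit the capture antibody and coat purified human IgM directly at 1 to 2 µg/mL. Avoid blocking with mouse serum or substituting a mouse monoclonal coat, because the conjugate would detect either.

Rescreen the affected cultures in the corrected assay before discarding them, as a real binder could be hidden among them. In future screens, include an irrelevant mouse IgM control, which should now read at background, and retest every hit with and without human sample before cloning.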